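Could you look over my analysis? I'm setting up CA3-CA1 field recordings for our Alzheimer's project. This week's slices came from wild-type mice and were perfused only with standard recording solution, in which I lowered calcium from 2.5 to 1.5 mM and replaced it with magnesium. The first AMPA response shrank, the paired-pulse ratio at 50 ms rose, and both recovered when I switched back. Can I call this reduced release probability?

Yes, the usual reading applies. Extra caution is needed under amyloid β, when an unchanged ratio can accompany altered release and imaging becomes the main check. Resting receptor desensitization might explain that, although the idea is unreplicated and labs' findings on desensitization are mixed, so check it if you later add oligomers.

Your wild-type slices saw only recording solution. For each slice, divide the mean second slope by the mean first slope, then compare baseline, low calcium and recovery. Report the reversibly higher ratio and smaller first response as supporting reduced release.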